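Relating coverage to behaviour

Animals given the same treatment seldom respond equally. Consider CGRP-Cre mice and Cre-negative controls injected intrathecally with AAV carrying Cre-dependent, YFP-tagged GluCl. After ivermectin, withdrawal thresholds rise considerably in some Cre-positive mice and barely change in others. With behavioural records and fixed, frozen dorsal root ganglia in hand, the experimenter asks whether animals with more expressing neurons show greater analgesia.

The correlation depends on sound cell counts. Tagged GluCl may barely exceed background even with immunostaining, and misclassified neurons can obscure a real relationship. How many are missed is uncertain, so assess this on alternate sections.

Estimate coverage by detecting YFP transcripts with amplified in situ hybridisation, which works regardless of protein abundance. Among roughly 300 neurons per animal, take the fraction brighter than the mean plus two standard deviations of identically treated negative-probe sections. Establish leak from the injected Cre-negative controls. Only then plot each mouse's behavioural change against its fraction.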